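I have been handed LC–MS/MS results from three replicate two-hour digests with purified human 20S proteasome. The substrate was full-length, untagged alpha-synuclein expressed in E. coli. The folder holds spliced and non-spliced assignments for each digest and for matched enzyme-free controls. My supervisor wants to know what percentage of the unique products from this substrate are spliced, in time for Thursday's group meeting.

Is a plain ratio enough? It misleads when short synthetic peptides stand in for proteins or are compared across lengths. Products keeping an original end are about half spliced, against roughly 13% of internal ones, so short substrates inflate the share despite offering fewer pairings. With such material I would analyze the two classes separately. I would also exclude junctions found in faulty synthetic precursors and confirm key products with a second synthesis, since digested impurities slip past enzyme-free controls.

Here, though, the substrate is the whole recombinant protein we are asking about. Its ends belong to it, so whatever they contribute belongs in the answer. Nobody is extrapolating to another length, and there was no chemical synthesis to leave deletion peptides behind.

I will go ahead as usual. For each replicate, I will remove products seen in the control, collapse duplicate sequences, and divide spliced products by all products. I will report the mean and range with our identification criteria, and label the figure as a share of distinct sequences.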